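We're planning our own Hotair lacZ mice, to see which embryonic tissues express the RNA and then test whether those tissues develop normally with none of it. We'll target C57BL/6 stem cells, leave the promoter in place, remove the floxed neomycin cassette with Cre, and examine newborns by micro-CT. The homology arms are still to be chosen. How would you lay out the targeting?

Interference from the selection marker's promoter would be the standard worry, but your Cre step disposes of it. The harder matter is that you want the locus emptied for one experiment and behaving normally for the other. DNA that encodes a transcript can also help to control it. Take all of it and a reporter may go quiet, but spare some and the remaining RNA may still do its job.

That reasoning can't tell you which genes will give trouble, and many tolerate replacement from the first exon. Hotair is known not to: a near-complete replacement from exon 1 transforms the tail vertebrae but doesn't report expression. One beginning in exon 2 gives the same transformation and reports accurately, conceivably because it preserves regulatory or splicing signals. With only a full deletion, you could confirm targeting, see a phenotype, and still miss the tissues you meant to examine.

Make two constructs. In the reporter, place the arms so that exon 1 and the first intron survive, replacing about 0.43 kb from exon 2 with lacZ carrying its own start codon and Kozak consensus. Use a near-complete deletion as the null, and compare the two homozygous phenotypes. Validate the new reporter in about five day 12.5 heterozygotes, stained for up to 24 hours beside wild-type littermates and a proven lacZ line. It should mark the tail bud and genital tubercle, matching in situ hybridization in wild types of the same age.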